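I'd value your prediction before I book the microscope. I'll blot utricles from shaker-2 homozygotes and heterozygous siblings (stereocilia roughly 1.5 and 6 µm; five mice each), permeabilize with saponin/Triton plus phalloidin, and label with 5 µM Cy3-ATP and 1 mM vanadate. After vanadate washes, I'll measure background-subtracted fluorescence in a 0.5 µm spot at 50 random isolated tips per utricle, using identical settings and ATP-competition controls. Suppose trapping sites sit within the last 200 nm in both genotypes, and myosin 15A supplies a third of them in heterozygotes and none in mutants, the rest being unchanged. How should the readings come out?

The expected ratio follows from the number of trapping sites inside the measuring spot, so the first question is whether the fourfold length difference changes what that spot collects. Blotted stereocilia lie roughly flat on the glass, and a 0.5 µm spot centred on the tip covers the terminal 200 nm and a similar short stretch of shaft in either genotype. Diffraction spills some light outside it, but by about the same fraction in both. Length would matter if signal were integrated along the shaft or if sites scaled with length, but the fixed spot and the stated assumptions exclude both. Even at 1.5 µm, tip and base are well resolved, and the phalloidin image should help distinguish the tip from the tapered base.

Nonspecific Cy3-ATP binding is the other consideration, because any that survives background subtraction would pull the ratio towards one. A residual equal to a fifth of the specific heterozygote signal would only move it from 0.67 to about 0.72. It would take a residual comparable to the specific signal to obscure the difference seriously, and the ATP-competition controls measure this directly.

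Mutant tips should therefore remain clearly labelled, at roughly two-thirds of the heterozygote ATP-competable intensity, assuming comparable trapping efficiency among sites. Excess ATP should reduce both to a similar low floor. Individual tip values will probably overlap, with the one-third reduction appearing in the per-mouse means. Under these assumptions, that reduction reflects the missing myosin 15A sites, and no length correction is needed.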